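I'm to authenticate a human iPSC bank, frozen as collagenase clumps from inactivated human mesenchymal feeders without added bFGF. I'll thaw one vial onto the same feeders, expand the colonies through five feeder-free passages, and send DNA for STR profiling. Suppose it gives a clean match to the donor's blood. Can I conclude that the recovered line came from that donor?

Human feeder DNA is the first worry, but five passages without those nondividing cells should dilute it away.

I also notice a handling custom carried into a different culture system. Keeping material in large pieces protects each piece, yet can leave fewer growing in total. On these feeders without bFGF, Accutase single cells give more colonies after thawing than collagenase clumps, even without ROCK inhibitor, probably partly through sheer numbers. Added bFGF suppresses their recovery. So my clump vial may well give a sparse plate.

However, I'm asking whose cells these are, and five colonies carry the same donor's alleles as five hundred. A match would establish their origin. I'll thaw the clumps into their usual medium, expand them and submit the DNA as planned.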